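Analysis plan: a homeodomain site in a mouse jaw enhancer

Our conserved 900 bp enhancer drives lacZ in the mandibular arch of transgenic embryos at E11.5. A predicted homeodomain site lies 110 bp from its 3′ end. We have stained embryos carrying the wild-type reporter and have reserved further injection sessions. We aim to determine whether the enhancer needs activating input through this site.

The usual test is to substitute the motif and attribute lost staining to a lost activator. This can overstate necessity, because a locally damaged region may disable an enhancer that would work without that region. Independent substitutions control for accidentally created sites, but all could cause the same damage.

We will therefore inject these constructs alongside the wild type:

1. Two different substitutions will each replace the whole motif while preserving spacing.
2. Two nested 3′ truncations, of 160 and 240 bp, will remove the site and its surroundings. Deeper cuts risk losing other inputs, while deleting only the motif could be another local disruption.
3. If substitutions and truncations disagree, we will invert 55 and 75 bp segments around the site, each with and without a substitution. Different breakpoints will control for junction effects.

We will record expressing embryos out of all transgenic embryos, with pattern and strength for each tissue, and apply these rules:

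- If both kinds of change reduce staining, activating input is supported, although truncations also remove neighboring sites.
- If substitutions silence the enhancer but a truncation works, the remainder can function without this input. Rescue by inversion will support local disruption, provided the unmutated inversion also works. However, truncation could have removed a real activator together with a repressor. Before dismissing activation, especially without rescue, we will mutate neighboring sites alone and with the original substitution. Increased or restored staining will suggest a repressor.
- If only truncation reduces staining, other removed sequence probably contributes.
- If neither does, we will look for redundant sites and repeat the substitution in an active fragment lacking them.

Evidence for inversion rescue is narrow, and its mechanism is inferred. Truncations can also behave differently between systems, so we will rely on our own side-by-side comparisons. Any claim about long-range regulation will require editing the endogenous enhancer.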